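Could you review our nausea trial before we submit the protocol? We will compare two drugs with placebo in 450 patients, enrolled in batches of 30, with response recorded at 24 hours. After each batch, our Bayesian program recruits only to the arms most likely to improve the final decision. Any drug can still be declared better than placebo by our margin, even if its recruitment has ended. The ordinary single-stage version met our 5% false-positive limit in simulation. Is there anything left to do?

A closed arm can still win, so expect more false positives than your single-stage simulation showed. The probable, though untested, reason is that a drug can be closed while looking luckily good, and no later patients correct its estimate.

Simulate the actual rule. Give arms Beta(1 + responses, 1 + failures) posteriors, and let P be the probability of the likeliest decision about which drugs beat placebo by the margin. Continue the arms giving the largest expected rise in P over the next batch's beta-binomial outcomes.

Confirm that the single-stage design has adequate power and spare type I error. Then add dropping, hold the total at 450 and make both drugs ineffective. Delay the first look by 30 patients at a time until at most 5% of runs declare any winner. This is the essential adjustment.

Next, check power, saving each stage's gain and decision in both scenarios. If you want early stopping, replay those runs, stopping when the gain is at most a threshold, and choose the largest threshold meeting both targets. Validate on fresh simulations.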